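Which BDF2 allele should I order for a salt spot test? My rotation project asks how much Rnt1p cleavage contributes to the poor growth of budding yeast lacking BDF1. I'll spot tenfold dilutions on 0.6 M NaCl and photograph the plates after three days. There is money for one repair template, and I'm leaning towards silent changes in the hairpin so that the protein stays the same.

Order the in-frame deletion of four codons at the hairpin tip, which gives substantial rescue on those plates. The silent version leaves no detectable cleavage product, but it creates a 3′ splice site that cells use, and it rescues less, probably because more transcript is spliced and degraded. Used alone, it could make you underrate cleavage. If you later study another element downstream of a usable 5′ splice site, compare a substitution with a small deletion before reading anything into weak rescue. For this project, spend the money on the deletion.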